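Cells under stress may stop showing the feature by which we recognise them, so a count based on that feature can fail just where the biology is most disturbed.

Tumour immunology offers a likely example. After vaccination against a self antigen, receptor-binding probes can detect fewer tumour T cells than a cytokine assay does, while showing no such deficit in blood. The impaired cells probably have too few receptors, or ones too weak, to hold the probe.

Now take a case from a fish laboratory.

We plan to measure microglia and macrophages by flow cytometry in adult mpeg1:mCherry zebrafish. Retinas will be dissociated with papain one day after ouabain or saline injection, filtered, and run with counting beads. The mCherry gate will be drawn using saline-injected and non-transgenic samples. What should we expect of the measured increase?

A threshold chosen in quiet tissue is being carried into damaged tissue, where cells with weakened signals would fall beneath it. The saline retina corresponds to blood, the lesioned retina to the tumour, and the gate to stable probe binding. Expect the increase to be understated. The shortfall is known from sections, however, and a cytometer's different sensitivity leaves its extent here uncertain.

In sections, mpeg1:mCherry labels essentially all control leukocytes but misses many apparent macrophages at 24–72 hours, possibly because expression is delayed or reduced. Reserve fish from both groups for 5 µm cryosections, and count L-plastin-positive cells without requiring mCherry. Check their identity on neighbouring sections with Mpx and H&E, expecting few neutrophils and many vacuolated macrophages. If the cytometer shows a clearly smaller fold increase, base the estimate of accumulation on the L-plastin counts.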